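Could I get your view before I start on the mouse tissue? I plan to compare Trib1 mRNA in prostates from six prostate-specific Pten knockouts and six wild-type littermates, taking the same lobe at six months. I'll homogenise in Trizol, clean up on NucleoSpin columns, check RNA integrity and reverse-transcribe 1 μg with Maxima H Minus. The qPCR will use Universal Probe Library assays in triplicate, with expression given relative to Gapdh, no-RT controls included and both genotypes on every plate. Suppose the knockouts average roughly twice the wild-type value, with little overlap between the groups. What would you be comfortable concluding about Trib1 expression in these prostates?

Let's imagine that the twofold rise proves wrong despite intact RNA, clean no-RT wells and balanced plates. Working backwards, the step none of those checks can see is the division by Gapdh. If Pten loss changes Gapdh, our ratio moves even when Trib1 stays put.

How far would it have to move? To invent a doubling, Gapdh would have to halve in the knockouts. But Pten loss activates Akt and mTOR and favours glycolysis, so we'd expect Gapdh to hold steady or rise, which would shrink a real Trib1 increase. We also reverse-transcribe 1 μg from every animal, so a halving would show up as Gapdh crossing threshold about one cycle later in the knockouts. That explanation is unlikely, and the raw Cq values will let us check it.

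Next we ask what went into the tube. At six months, a knockout lobe contains expanded neoplastic epithelium, reactive stroma and more immune cells. That shift could contribute appreciably to the difference. It would still be a real rise in the tissue, but it limits what we can say about which cells are responsible.

So we can comfortably conclude that Trib1 mRNA is higher in this lobe of Pten-deficient prostates at six months, by roughly twofold relative to Gapdh, and go ahead as planned. Whether each epithelial cell makes more, whether Pten regulates the gene directly and whether the protein follows are separate questions.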